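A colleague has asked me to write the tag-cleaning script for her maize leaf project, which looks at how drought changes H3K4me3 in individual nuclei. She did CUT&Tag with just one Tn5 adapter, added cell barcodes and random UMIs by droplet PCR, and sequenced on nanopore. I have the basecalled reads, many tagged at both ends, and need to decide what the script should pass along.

I would ordinarily distrust identical random UMIs, but these strands have complementary adapters and probably fold back to copy their own tags. Most dual-barcode reads should therefore match, and dropping them could sacrifice half her data.

My script will reverse-complement one tag, reconcile barcodes, and accept UMI matches at an edit distance rarely reached by pairs shuffled within a nucleus. Only those pairs will correct each other, while unmatched and single-barcode reads will still pass. I will measure the matching fraction, since my rough 80% expectation rests on one platform with mammalian cells.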